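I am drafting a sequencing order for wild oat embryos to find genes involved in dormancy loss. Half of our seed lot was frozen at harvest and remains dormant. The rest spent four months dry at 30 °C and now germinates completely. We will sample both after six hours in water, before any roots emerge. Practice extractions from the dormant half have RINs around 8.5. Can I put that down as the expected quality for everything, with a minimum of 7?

Quoting 8.5 throughout could overstate the stored group's quality, and that minimum could exclude all its replicates. Warm, dry afterripening can cost about two RIN units despite complete germination, and early imbibition should not be expected to restore them. Provisionally enter 6.5 for that group. The gap may differ in wild oat, so measure it by extracting both halves side by side. Arrange acceptance of values near 6, with one degradation-tolerant library method for everything. Treat a consistent gap as a treatment effect confounded with dormancy, since adjusting for RIN could erase real expression differences.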